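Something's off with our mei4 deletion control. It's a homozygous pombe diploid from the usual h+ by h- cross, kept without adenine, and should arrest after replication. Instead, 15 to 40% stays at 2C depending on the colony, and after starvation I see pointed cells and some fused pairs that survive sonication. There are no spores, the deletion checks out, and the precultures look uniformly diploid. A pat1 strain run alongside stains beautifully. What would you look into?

I'd check for cells expressing only one mating type, probably from mat1 switching or mitotic recombination. They remain diploid and Ade+. When starved, they arrest at 2C, shmoo and mate, which fits both the fused pairs and the colony variation. Pat1 inactivation bypasses mating-type control, so that strain wouldn't show it.

Streak out a bad preculture and test 20 to 30 colonies by mat1 PCR for P and M. Colonies with only one allele would confirm it, but those with both can still be mixtures. Iodine won't help, since mei4 deletions don't sporulate.

Subcloning is unlikely to last. Remake the diploid from mat1-P and mat1-M parents, both carrying mei4Δ and nonswitching H1Δ17. Link natMX to one mat1 allele and hphMX to the other, and select for both. Freeze it immediately, and start each run with minimal outgrowth. To keep your current strain, add map3 (P) and mam1 (M) fluorescent reporters and gate on small cells expressing both.

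If the 2C peak persists, suspect inefficient meiotic entry, and use log-phase cells with more thorough nitrogen washout. A pat1-114 mei4 deletion diploid, homozygous for mating type, is the fallback, though it bypasses normal entry.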